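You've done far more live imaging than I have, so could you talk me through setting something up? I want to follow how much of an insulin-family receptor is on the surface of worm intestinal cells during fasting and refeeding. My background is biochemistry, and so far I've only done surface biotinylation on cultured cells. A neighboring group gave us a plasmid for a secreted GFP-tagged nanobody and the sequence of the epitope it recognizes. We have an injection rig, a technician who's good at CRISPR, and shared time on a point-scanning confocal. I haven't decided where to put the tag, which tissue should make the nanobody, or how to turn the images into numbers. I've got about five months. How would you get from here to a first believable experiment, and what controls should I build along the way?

I'd knock the epitope into the endogenous receptor's ectodomain and secrete the nanobody from body wall muscle. It will reach the intestine's basolateral surface through the body cavity.

Spend two months on strains. Try two sites with short linkers, one just after the signal peptide and one in an exposed, poorly conserved loop, checking that your isoforms include them. If this is DAF-2, confirm normal growth and no dauers at 25°C. Inject a myo-3 driven nanobody at 1, 5 and 20 ng/µl with a red marker, and keep the dimmest usable line, ideally integrating it. Green coelomocytes confirm secretion.

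Use month three for controls: nanobody without the tag, tag without nanobody for gut autofluorescence, and intestinal receptor RNAi. Cross in a red basolateral membrane marker, and recheck the dauer phenotype with nanobody present.

Unlike biotinylation, this label keeps entering cells with the receptor and can accumulate until it outweighs the surface signal, so a brighter cell may just mean more uptake. Compare summed punctate and membrane GFP in fed worms, checking puncta against RAB-7. If the internal pool swamps the membrane, use an extracellular pHluorin knock-in, which is quenched in acidic compartments.

Then compare fed, four-hour fasted and one-hour refed young adults, about 15 each on three days. Image the anterior intestine at 60x with fixed settings within ten minutes of mounting, since mounted worms are fasting. Measure GFP along the membrane marker, blinded, with one value per worm. Exclude puncta and score them separately.

Fasting may also change nanobody supply, so run an unrelated epitope-tagged membrane protein alongside. If arrays prove too variable, switch to a single-copy insertion.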